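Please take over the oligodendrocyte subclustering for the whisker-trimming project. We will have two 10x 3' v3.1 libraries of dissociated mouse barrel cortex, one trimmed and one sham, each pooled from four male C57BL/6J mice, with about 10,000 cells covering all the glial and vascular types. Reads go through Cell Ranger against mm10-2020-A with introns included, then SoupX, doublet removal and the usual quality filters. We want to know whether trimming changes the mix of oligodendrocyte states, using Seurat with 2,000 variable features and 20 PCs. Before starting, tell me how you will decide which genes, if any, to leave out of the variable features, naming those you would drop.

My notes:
I have one library per condition, so anything that differs between the two preparations will look like trimming. Pooling four mice does not separate those effects. Within oligodendrocytes alone, a modest technical programme could claim one of 20 PCs and split a cluster. My rule will be to drop genes whose counts mainly reflect handling or mapping, fixing the list before I see proportions.

Sex genes need no action because every mouse is male. Cell cycle genes stay, since dividing precursors are a state that trimming might change. Myelin debris will put Mbp, Mobp and Plp1 into the soup, but SoupX addresses that, and I need those genes to resolve maturation.

Dissociation is more troublesome, because live glia transcribe stress genes during digestion. Some also respond to sensory activity, but these libraries cannot tell me which cause was responsible. Excluding them from clustering still leaves their counts available to inspect.

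Then there is ribosomal RNA, which is abundant enough to get through oligo-dT priming in amounts that vary by preparation. In this reference, those reads can be counted as Gm42418, AY036118, Gm26917 and Lars2. With introns included, Cmss1 and Cdk8 can also pick up such signal. They look like ordinary genes, escape mitochondrial and ribosomal protein filters, and will not be reliably removed by SoupX when the RNA came from the cell itself. Together they could create an apparently trimming-specific state.

I will drop those six, the mt- genes, and Fos, Fosb, Jun, Junb, Jund, Egr1, Atf3, Ier2, Dusp1, Zfp36, Hspa1a, Hspa1b and Dnajb1, then select 2,000 features within the lineage. My one safeguard will be to plot the excluded rRNA and stress scores by cluster and library, since correlated genes could preserve an artificial split. I am reasonably sure this list spares the maturation states, though I cannot yet know whether either artefact will be large. Any shift in proportions gets reported as a description of two pools.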